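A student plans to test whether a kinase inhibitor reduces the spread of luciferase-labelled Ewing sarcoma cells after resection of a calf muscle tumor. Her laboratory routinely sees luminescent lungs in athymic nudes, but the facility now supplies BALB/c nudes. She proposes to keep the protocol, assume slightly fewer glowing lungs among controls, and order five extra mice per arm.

**1. Will the extra mice protect her experiment?**

Probably not. The luminescent fraction equals incidence multiplied by detection sensitivity, which depends on lesion size. In BALB/c nudes, she should expect almost no glowing lungs even if roughly half the controls carry micrometastases. Both arms would then look negative at any sample size.

**2. What should she score, and how many mice does she need?**

She should fix every lung and score incidence in evenly spaced hematoxylin and eosin sections. For histological incidences a and b, with mean m, 80% power at two-sided 5% significance requires:

n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)².

Assuming 0.55 in controls and 0.20 with treatment gives 29 evaluable mice per arm.

**3. How can she check these assumptions?**

The evidence is thin and laboratories differ, so she should pilot about ten untreated mice, ideally beside athymic nudes, resecting at matched volume. Imaging and then sectioning all lungs estimates both incidence and sensitivity. Slower primary growth would warn of smaller deposits.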